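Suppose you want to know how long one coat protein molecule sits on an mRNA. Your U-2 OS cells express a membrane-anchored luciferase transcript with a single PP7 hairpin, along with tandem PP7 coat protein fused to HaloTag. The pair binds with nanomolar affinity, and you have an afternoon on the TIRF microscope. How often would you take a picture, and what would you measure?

Take pictures fast, because that protein stays only about 3.6 seconds despite its affinity. Widely spaced frames miss most visits. Label sparsely, use 100 ms exposures, check that visits span several frames, and measure the on-times. Before calling disappearance dissociation, confirm that the RNA remains visible, vary laser power, and try a weaker hairpin. If brighter light shortens visits, dim it and report a lower bound. If power makes no difference and the weaker hairpin shortens them, report an approximate residence time. Score recruitment separately, counting mRNAs with at least one qualifying colocalisation against a no-loop control.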